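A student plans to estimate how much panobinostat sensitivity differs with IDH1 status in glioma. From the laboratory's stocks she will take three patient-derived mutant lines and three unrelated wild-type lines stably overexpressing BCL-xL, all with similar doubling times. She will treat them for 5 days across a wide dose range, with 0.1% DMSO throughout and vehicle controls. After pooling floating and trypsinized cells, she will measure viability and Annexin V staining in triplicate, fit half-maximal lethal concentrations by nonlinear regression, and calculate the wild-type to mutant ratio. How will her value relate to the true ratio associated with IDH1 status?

At first sight, the ratio should estimate the sensitivity difference associated with IDH1 status. Growth rates and solvent are matched, floating dead cells are retained, and the dose range supports proper curve fitting.

However, every wild-type line also overexpresses BCL-xL, and none of the mutant lines does. Panobinostat kills largely through mitochondrial apoptosis, which BCL-xL blocks by sequestering pro-apoptotic proteins and restraining BAX and BAK. The wild-type lines should therefore need more drug to die, whatever their IDH1 status, and some may never reach 50% death. Both viability and Annexin V staining will reflect that protection. Replication cannot remove it, and neither can normalising to vehicle, because the protection appears under drug treatment. She should use the unmodified parental wild-type lines, ideally alongside an isogenic IDH1 pair.

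The straightforward reading therefore fails. Her wild-type to mutant ratio will overestimate the true ratio, possibly by a large factor, and could make the mutants look more sensitive even if IDH1 status makes no difference.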